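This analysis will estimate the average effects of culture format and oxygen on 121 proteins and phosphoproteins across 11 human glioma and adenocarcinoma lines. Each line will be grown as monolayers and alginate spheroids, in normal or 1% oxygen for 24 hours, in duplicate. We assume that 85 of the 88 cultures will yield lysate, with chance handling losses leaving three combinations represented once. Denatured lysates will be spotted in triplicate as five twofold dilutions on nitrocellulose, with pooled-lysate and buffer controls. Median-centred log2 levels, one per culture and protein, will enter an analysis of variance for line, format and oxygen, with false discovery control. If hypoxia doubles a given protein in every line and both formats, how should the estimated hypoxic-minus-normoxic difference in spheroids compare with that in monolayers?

A doubling adds one unit on the log2 scale, whatever the starting abundance. Any baseline difference between lines or formats therefore cancels in the hypoxic-minus-normoxic contrast. Median centring preserves that contrast provided the bulk of the panel stays steady.

The three unduplicated combinations are noisier, but could they distort the comparison? They were lost by chance, all 44 combinations remain represented, and the model adjusts for line, so keeping them introduces no systematic bias. Even if all three fell in one format, the standard error of its hypoxia contrast would rise by only about 7%, assuming similar variance across cultures. We will retain all 85 cultures.

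To compare formats, we will include a format-by-oxygen interaction, since a purely additive model forces the two estimates to be equal. For this protein, the interaction should be near zero. The estimated difference should be about +1 log2 unit in both spheroids and monolayers, agreeing within sampling error.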